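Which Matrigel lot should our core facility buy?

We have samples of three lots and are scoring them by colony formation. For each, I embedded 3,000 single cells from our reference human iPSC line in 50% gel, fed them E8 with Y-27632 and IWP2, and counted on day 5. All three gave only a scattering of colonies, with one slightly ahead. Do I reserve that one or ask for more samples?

Your medium contains no albumin, since E8, unlike mTeSR1, is made without it. Single pluripotent cells spread thinly through Matrigel often die under those conditions even with Y-27632. All three lots could be fine, and a small lead among low counts may be noise.

Retest them with albumin and ROCK inhibitor together. For every 10 mL of complete E8, dissolve 100 mg bovine or human serum albumin (1%), sterile-filter, and add Y-27632 to 10 µM and IWP2 to 2 µM. Expect about the survival you would get from 10% CloneR. Use this medium to resuspend the cells and to cover the set gel, then leave out the albumin after the first day. Stick to one albumin batch so that only the gel varies. Score triplicate dishes on day 5 as 100 × colonies / cells seeded.

This hasn't worked equally well for everyone, so confirm it on one gel lot by comparing your present medium, albumin without Y-27632, the two combined, and CloneR. Rank the lots once survival is adequate.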